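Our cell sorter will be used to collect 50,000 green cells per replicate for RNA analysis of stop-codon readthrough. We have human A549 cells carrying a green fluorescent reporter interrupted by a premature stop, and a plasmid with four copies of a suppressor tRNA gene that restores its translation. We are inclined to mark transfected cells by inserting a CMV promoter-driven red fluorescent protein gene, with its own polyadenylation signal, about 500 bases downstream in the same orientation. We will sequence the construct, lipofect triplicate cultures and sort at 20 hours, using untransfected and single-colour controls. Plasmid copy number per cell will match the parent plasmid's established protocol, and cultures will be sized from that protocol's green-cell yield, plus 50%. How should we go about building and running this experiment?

The green-cell yield depends on how much suppressor tRNA each plasmid makes, so does matching copy number preserve it? Only if the new cassette leaves the tRNA genes undisturbed. They are transcribed by polymerase III from internal promoters, and CMV points away from them, which initially looks safe.

But does polymerase II stop at the polyadenylation signal? The RNA is cleaved there, while the polymerase continues for hundreds or thousands of bases. On a circular plasmid, downstream eventually becomes upstream. CMV is strong enough that even a small escaping fraction could repeatedly cross the tRNA genes and disturb their transcription complexes. Its enhancer, just 500 bases away, could also alter local protein binding. All four copies share that exposure. Would a moderate loss matter? Suppressor tRNA competes with release factors, so less tRNA means dimmer cells, and the sorting gate can turn modest dimming into a large loss of events. The 50% margin is exhausted once yield falls by a third, and the cells collected would be biased towards high plasmid loads.

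Could the suppressor spoil the marker by reading through its stop codon? It might extend some molecules if the codons match, but the fluorescent domain would already be complete, so I dismiss that. Could bright red cells masquerade as green? The single-colour controls should reveal spillover and allow compensation. However, neither those controls nor sequencing would establish that the modified plasmid suppresses as well as its parent.

Does red need to be on the same molecule, then? Lipofection delivers many plasmids together, and green already reports suppressor activity, so linkage buys little.

I think interference is a credible risk, although I cannot predict its size. I would leave the tRNA plasmid unchanged at its established dose and co-transfect a separate red plasmid at about a tenth of that amount. Before the triplicate sort, run one 20-hour pilot beside the parent alone, and size the cultures from the mixture's measured green yield.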